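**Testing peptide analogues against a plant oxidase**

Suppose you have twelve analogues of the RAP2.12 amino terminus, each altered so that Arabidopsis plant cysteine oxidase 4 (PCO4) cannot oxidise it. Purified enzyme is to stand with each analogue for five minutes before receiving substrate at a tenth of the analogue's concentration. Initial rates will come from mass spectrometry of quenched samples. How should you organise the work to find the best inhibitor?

Expect this protocol to make intended inhibitors look like activators. PCO4 preincubated with an unreactive mimic runs several times faster than enzyme held without one. When mimic and substrate arrive together, the gain is under twofold or absent. Order of addition is the likely reason, though it is unproven, so begin by comparing both orders side by side.

For a few analogues, prepare double-strength enzyme and substrate mixes, placing the analogue in one or the other. Hold for five minutes, combine equal volumes, and divide each initial rate by that of its own vehicle control. Include unrelated peptides at the same concentration, since these can raise rates modestly.

Also assay freshly diluted enzyme immediately, with and without analogue. A preincubated rate above both fresh rates and the held control points to real activation. If it merely approaches fresh enzyme while the held control falls, protection against activity loss is explanation enough.

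Correct any such loss first. Keep preincubation if the orders agree. If it still raises rates, try screening by simultaneous addition, with a separate preincubated condition to catch slow binders.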